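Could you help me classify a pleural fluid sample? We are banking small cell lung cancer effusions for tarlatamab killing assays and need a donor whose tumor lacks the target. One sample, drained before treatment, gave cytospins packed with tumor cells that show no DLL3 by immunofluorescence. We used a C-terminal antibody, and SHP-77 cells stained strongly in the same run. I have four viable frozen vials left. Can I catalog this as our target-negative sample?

Thaw a vial and stain intact cells for DLL3's extracellular domain before you assign that label. Tarlatamab binds there, but your antibody reads the cytoplasmic tail. Tumors may splice the tail in a way that removes the stain's epitope and preserves the drug's. Your supposed negative could then be killed through DLL3, and you would mistake that for nonspecific activity. Neither bright SHP-77 cells nor extra cytospins can tell you how this donor's tumor splices its RNA.

I would organize the work this way.

1. Pick an antibody as close to the drug's binding site as you can, and verify it on known positive cells frozen, thawed and fixed like yours.
2. Deplete blood cells from the thawed sample and save a portion for RNA. Avoid epithelial capture, which can lose DLL3-bearing cells.
3. Stain without detergent, setting background on comparable nonmalignant cells. Calculate the positive share of all tumor cells, keeping DLL3-only cells that lack leukocyte markers and excluding mesothelial cells. Do not borrow the provisional 25% cutoff used for blood without revalidating it.
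4. Make cDNA from your sample and SHP-77, then amplify and sequence across the tail-coding region. An ordinary expression assay would lump the isoforms together.
5. Compare the findings. If the surface stains and tail splicing differs, the cytospin was probably falsely negative, and you need another donor. If both domains are undetectable and there is little transcript, the sample is a reasonable low-expression control, within your detection limits. Leave conflicting results unclassified.

For now, enter "DLL3 cytoplasmic epitope not detected; tarlatamab binding unknown" in the catalog. Your sample may well be truly low. The splicing concern rests on sparse evidence from circulating cells, and this plan is not validated for effusions, but one vial should let you examine it directly.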